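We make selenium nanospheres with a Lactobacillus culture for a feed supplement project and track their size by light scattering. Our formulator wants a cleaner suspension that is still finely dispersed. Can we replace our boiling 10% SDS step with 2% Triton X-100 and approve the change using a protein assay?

Measure aggregation separately from cap composition before approving either wash. Triton strips less of the lipid-rich cap but can produce more clumps. SDS may leave diameter unchanged or increase it as cap disappears, even with the same strain, for reasons still unknown.

Compare both washes with untreated portions of three batches. Check diameter, polydispersity and zeta potential in water, and look for clusters by electron microscopy. Separately assay particle-bound lipid, protein and carbohydrate per milligram of dry particles. Evidence across laboratories is mixed, so your Lactobacillus preparation needs this direct test.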